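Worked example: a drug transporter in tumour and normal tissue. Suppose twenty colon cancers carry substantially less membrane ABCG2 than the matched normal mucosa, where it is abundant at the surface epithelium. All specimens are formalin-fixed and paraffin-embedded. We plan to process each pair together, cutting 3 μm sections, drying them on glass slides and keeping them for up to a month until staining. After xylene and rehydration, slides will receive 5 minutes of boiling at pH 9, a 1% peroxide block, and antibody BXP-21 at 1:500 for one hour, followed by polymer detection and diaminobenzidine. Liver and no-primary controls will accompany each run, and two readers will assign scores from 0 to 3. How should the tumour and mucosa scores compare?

ABCG2 begins in the apical membrane, where formalin crosslinks it in place. Alcohols and xylene remove the surrounding lipid but leave the fixed protein. Sectioning then exposes it to air and moisture, so some epitope could deteriorate during a month of storage. To erase the contrast, however, this would have to push abundant mucosal antigen nearly to the detection limit. Loss over a few weeks is usually modest, and both members of each pair age together. A faint tumour might slip from 1 to 0, but the ranking should survive.

At retrieval, some epitope may remain masked after only five minutes of boiling. Heating at pH 9 is generally effective on thin sections, though, and BXP-21 works in paraffin material, with polymer detection providing ample amplification. Incomplete retrieval would affect both tissues, and a serious failure would show as weak bile canalicular staining in the liver.

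Finally, diaminobenzidine precipitates wherever peroxidase is active, which could add colour unrelated to ABCG2. The peroxide block suppresses endogenous activity, and the no-primary control reveals any remainder. Residual staining in blood cells is also readily distinguished from an epithelial membrane pattern.

The tumours should therefore score lower than their matched mucosa in most pairs. As a rough expectation, normal surface epithelium should show apical membrane scores of 2 to 3, against 0 to 1 in most cancers, perhaps with some stronger patches. The planned procedure should reveal the difference as it stands.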